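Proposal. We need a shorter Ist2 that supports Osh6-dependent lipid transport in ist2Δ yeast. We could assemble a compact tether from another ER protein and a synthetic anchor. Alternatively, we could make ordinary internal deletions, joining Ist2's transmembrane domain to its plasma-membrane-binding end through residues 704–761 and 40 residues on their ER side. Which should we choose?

Review. Cutting a protein can damage functions besides the intended one, when they share parts. A mutation in a small bacterial RNA, for example, can break two target pairings at once. With Ist2, losing the plasma membrane anchor can cause mislocalization and apparent aggregation, probably because the tail needs both ends held. Reports are mixed, so anyone freeing that end should check by imaging, and consider an untested graft onto another ER protein to relocate Osh6.

Your deletions leave neither end free. They also keep the whole Osh6-binding region and enough ER-side spacing, an arrangement that supports localization and transport. Rebuilding the tether would add needless uncertainty. Take the second route and proceed with your transport assay.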